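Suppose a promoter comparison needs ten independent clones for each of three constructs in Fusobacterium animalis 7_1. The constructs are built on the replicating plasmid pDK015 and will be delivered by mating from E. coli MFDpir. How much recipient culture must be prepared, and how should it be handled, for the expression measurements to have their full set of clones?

Each colony arises from a recipient that receives and keeps the plasmid, so expected colonies equal frequency times recipient number. Rearranging gives recipients = colonies needed ÷ frequency. Untreated F. animalis manages only 10^-8 to 10^-7, which leaves a small routine mating nearly empty. At the low end, ten clones take 10 ÷ 10^-8 = 10^9 cells. Ethanol pretreatment lifts the frequency about fourfold, while heating to 42°C adds nothing significant. Therefore prepare 3 × 10^9 recipients, omit heating, expose them to 12% ethanol for 15 minutes, wash, and divide them among the three matings.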